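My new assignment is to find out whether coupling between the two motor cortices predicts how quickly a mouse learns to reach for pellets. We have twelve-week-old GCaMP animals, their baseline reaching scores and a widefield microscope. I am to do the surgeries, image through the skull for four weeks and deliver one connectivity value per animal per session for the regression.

Working backward, my predictor comes from correlating each pixel with its mirror image. One hidden patch therefore costs me both sides, and different patches in different mice would have me comparing different pieces of cortex.

That makes the adhesive my biggest decision. Cyanoacrylate and Metabond-type cements can trap air or develop drying defects when it is too late to intervene. NOA61 optical adhesive waits for ultraviolet light, so I can inspect first.

After gluing the plate, I'll wait ten minutes, dab NOA61 in the middle, lower a 10 mm coverslip and feed in more through the gaps. I won't reach for the lamp until magnification shows no bubbles. With the eyes shielded, I'll cure for two to five minutes at 310–330 nm, having tested a spare drop.

Should I clear the bone first? No, because urea/detergent transparency seldom lasts for weeks, and EDTA buys no measurable vessel detail.

Not every lab gets the same outcome, so I'll measure obscured area over window area at surgery and weekly, dropping blocked pixel pairs before the regression.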